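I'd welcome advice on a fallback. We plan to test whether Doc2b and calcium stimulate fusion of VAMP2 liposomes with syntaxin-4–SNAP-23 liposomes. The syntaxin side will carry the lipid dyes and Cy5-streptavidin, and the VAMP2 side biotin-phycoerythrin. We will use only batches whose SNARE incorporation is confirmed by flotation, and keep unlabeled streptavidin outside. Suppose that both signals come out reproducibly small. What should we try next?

Most people would blame failed reconstitution, but your flotation step covers that. I would look at the fact that every measurement views the reaction through one arrangement of reporters. When a method stays fixed, reproducibility shows only that the method agrees with itself. Researchers matching neural network layers to auditory brain regions meet this: the winning layer holds across listeners but changes with the metric, because one metric reweights features and the other does not.

Your metric is, in effect, the choice of which liposomes carry which probes. With neuronal SNAREs and synaptotagmin-1 C2AB, both lipid and leakage-protected content signals can be much weaker with the dyes and Cy5-streptavidin on the syntaxin side than the other way round. I can only suspect this for your proteins, but you might dismiss Doc2b because of the labeling.

Before changing protein concentrations, prepare VAMP2 liposomes with 1.5 mol% of each dye plus Cy5-streptavidin, and syntaxin-4–SNAP-23 liposomes with biotin-phycoerythrin. Remake the original pair alongside, matching size, lipid concentration and protein incorporation. Run both pairs with and without Doc2b. Two weak results would support inefficient fusion under these conditions. If the new pair is much brighter, report both, and treat neither amplitude as the extent of fusion.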